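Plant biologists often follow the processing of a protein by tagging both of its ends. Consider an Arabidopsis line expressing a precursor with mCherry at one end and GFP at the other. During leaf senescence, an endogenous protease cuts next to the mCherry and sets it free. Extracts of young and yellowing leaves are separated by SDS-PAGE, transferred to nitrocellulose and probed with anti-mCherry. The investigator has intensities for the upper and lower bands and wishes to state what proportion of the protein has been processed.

Band intensities represent molecular proportions only when each species gives the same signal per molecule. Free mCherry can fall far short of its parent fusion in this respect. The familiar ratio P/(P + U), with P the product signal and U the uncleaved signal, may then understate processing by fivefold or more. A faint lower band is compatible with half the protein being cut, and neither band sharpness nor linear exposure excludes this. Regard the ratio as provisional until the following work is done.

Begin by probing the same extracts with anti-GFP and calculating the processed fraction from that side of the cut. Different answers show that at least one blot is biased. Matching answers carry less weight if the fragments are close in size, because both may be lost to a similar degree.

Next, load equal amounts of the sample and an unprocessed control, and calculate f = 1 − U(sample)/U(control). Precursor loss that greatly exceeds product gain suggests under-detection. This estimate is imprecise at low cleavage and includes general degradation, a real concern in aging leaves. It also requires comparable reporter expression.

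Where fully cleaved material can be prepared, run it beside an equal amount of uncleaved material on the sample membrane. The relative response is k = P(fully cleaved)/U(uncleaved), and the corrected fraction is f = P/(P + kU). The simple ratio is adequate when k is close to 1.

Lastly, confirm the answer without a transfer step. If the two tags show FRET, scale its loss between uncleaved and fully cleaved controls.

The evidence for this bias is narrow, and its proposed cause, poor transfer, is untested. Each laboratory should therefore determine k for its own materials. If only the mCherry blot is available, report the lower band's share of the signal and state that true processing may be considerably greater.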